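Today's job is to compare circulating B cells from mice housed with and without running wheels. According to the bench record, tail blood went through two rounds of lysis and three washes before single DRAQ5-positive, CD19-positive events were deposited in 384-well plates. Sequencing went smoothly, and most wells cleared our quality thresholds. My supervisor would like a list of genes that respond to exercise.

Most people would test straight away, deleting any haemoglobin-rich wells as oddities. But red cells can slip through a DNA gate beside a B cell, and deletion might cost me around 40% of the data. That estimate is tentative, so I will measure it here. For each well I will take the mean log(normalised counts per million + 1) of Hba-a1, Hba-a2, Hbb-bs and Hbb-bt, then split the histogram at its valleys. Keeping recognisable B cells with enough non-globin reads, I will fit exercise plus tier, substituting the score itself if no valleys appear.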